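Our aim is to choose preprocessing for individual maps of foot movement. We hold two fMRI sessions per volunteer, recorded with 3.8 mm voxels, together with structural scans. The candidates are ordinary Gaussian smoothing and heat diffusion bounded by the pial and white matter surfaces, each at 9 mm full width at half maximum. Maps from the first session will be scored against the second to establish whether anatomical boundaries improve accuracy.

A quick verdict at 9 mm could credit anatomy for weaker smoothing, since bounded diffusion pools far fewer of these coarse voxels. We will therefore add an unsmoothed arm and a narrower Gaussian. After filtering repeated unit-variance white noise on each volunteer's grid and graph, we will choose the Gaussian width that matches diffusion's median gray matter N, where N = 1/output variance. Real residual variance will serve to check this approximate match. We will claim an anatomical benefit only if diffusion beats that Gaussian, and improved accuracy only if it also beats no smoothing.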